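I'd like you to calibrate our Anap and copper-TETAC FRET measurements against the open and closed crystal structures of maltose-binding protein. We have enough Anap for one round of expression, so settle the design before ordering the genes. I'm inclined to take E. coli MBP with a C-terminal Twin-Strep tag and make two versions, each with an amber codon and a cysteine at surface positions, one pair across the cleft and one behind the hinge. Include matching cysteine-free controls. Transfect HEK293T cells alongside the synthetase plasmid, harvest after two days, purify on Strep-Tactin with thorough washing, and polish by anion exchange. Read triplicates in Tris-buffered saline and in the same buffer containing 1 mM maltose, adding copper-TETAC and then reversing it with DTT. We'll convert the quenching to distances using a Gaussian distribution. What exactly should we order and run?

The protein has to reach the cuvette full length, with a free cysteine and an empty cleft. Translation that stops at the amber codon loses the C-terminal tag, so those fragments should wash away with the free Anap. A signal peptide could send MBP into the secretory pathway, but the mature sequence will stay in the cytosol. Cysteine that escapes labeling would weaken quenching and lengthen my apparent distances, although a surface thiol made in the cytosol should be mostly reactive. The cysteine-free controls and DTT reversal cover nonspecific quenching.

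What MBP picks up along the way worries me more. It spends two days in cells that make glycogen, then sits in a lysate where glycogen fragments can bind it at micromolar concentrations or below. Washing and anion exchange may well remove them, but a released sugar can rebind neighboring MBP on the resin, and I can't be sure how much would survive. Any remainder would make my supposedly open sample partly closed. Both pairs would show too little movement, the Gaussian fit could absorb the mixture as extra width, and none of my controls would expose it.

I could unfold and refold the protein, but that gambles a small, irreplaceable yield. Weakening sugar binding costs nothing at the ordering stage. W340A removes a stacking contact in the pocket and should preserve both conformations closely enough, though 1 mM maltose would probably no longer saturate it.

I'll order four mature, codon-optimized MBP genes, all with W340A, the C-terminal Twin-Strep tag and a TAA stop: 295TAG with 237C across the cleft, 322TAG with 309C behind the hinge, and their cysteine-free partners. Expression, purification and triplicate readings will run as proposed, except that I'll titrate maltose from zero to about 50 mM and use the plateau as the closed state. Maltose should increase quenching across the cleft and decrease it behind the hinge.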